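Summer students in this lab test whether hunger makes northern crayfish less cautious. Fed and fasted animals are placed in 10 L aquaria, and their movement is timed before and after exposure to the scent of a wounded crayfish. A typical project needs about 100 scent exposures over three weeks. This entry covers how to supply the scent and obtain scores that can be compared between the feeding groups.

1. Prepare the entire supply at once from three donors, with both sexes represented. Killing one daily wastes animals and changes the stimulus from day to day.
2. Chill donors for ten minutes, then split them down the midline. Chemical anesthetics could contaminate the rinse.
3. Section both claw palms and three abdominal joints, washing each exposed face with 10 mL of water. This standardizes the yield at 100 mL per donor.
4. Filter, pool and immediately freeze at −20°C in one-day portions, including spares. This step matters most, because cue that fades in hours on the bench lasts about a month frozen.
5. Dilute one thawed portion tenfold each day. The batch then stretches to 150 doses with strength to spare.
6. Release 20 mL within about 5 cm of the animal so that the cue reaches it. Discard leftovers after 3.5 hours, since refreezing is untested.
7. Schedule water controls throughout, because frozen cue has a mixed record in other labs. Your batch should consistently give more negative (after − before)/before scores than water.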